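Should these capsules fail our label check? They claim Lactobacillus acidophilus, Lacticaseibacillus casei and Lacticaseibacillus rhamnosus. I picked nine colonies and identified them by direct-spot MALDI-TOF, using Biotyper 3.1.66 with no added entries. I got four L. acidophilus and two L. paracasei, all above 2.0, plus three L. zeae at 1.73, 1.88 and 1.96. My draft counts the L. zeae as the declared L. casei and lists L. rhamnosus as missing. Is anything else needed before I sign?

Hold the report, because your three L. zeae colonies are probably the missing L. rhamnosus. That is the likeliest identity of a directly spotted supplement isolate given this name at 1.7–2.0 by your library.

Your reading is understandable. L. casei is the nearest relative and has a single reference spectrum, while L. rhamnosus has thirteen. Even so, expect something like a quarter of L. rhamnosus colonies to be called L. zeae. That estimate is thinly supported, so establish what yours are as follows.

First, open each match list. L. casei becomes a tentative favorite when it nearly ties with L. zeae at a high score, around 2.2. Repeat the weak spots with 70% formic acid to try for better spectra.

Next comes the decisive test, which is PCR with L. rhamnosus primers known not to amplify L. zeae or L. casei. Include both of those and L. paracasei as negative controls, and authentic L. rhamnosus as the positive.

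Verify positives with an independent PCR or 16S sequencing before changing any names. If an isolate is negative despite amplifiable DNA, move to L. casei and L. paracasei assays, then housekeeping genes or a genome, since 16S resolves L. casei and L. zeae poorly.

Then return to the label. Its L. rhamnosus claim supports the reassignment. Your L. paracasei calls are probably right and may explain the other claim, as strains sold as L. casei often prove to be L. paracasei.

Finally, rule out undersampling for anything still missing. A 95% chance of detection takes ln(0.05)/ln(1−p) random colonies, where p is the species' share, so a 5% component needs 59. Test both pooled colonies and capsule powder by PCR. If only the powder is positive, the cells may be rare or nonculturable.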